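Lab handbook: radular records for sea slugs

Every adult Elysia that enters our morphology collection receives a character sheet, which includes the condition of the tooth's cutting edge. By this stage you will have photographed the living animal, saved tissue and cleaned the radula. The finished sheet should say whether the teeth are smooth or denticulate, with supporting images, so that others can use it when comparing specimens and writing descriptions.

1. Lay the radula sideways, photograph it whole, and number the teeth both ways from the active tooth. Every score needs a traceable position.
2. **Image the full edge of every accessible, fully formed tooth in both limbs by scanning electron microscopy.** This matters most. Stopping near the active tooth can miss denticles on old descending teeth, and light microscopy may not resolve them.
3. Mark each tooth denticulate, smooth or unscorable, noting damage. Tilt before choosing smooth, since the angle can conceal denticles. Obscured, dirty or broken edges are unscorable.
4. Give the denticulate count out of the scorable count for each limb, with your resolution, so that readers can judge coverage.
5. Reserve "smooth" for radulae without denticles in either limb. Report and illustrate mixtures, because variation within an animal means this character cannot separate species alone.
6. Compare several adults before suggesting a cause, as wear remains untested. Consistently denticulate unused teeth with smooth used teeth support wear, but feeding cannot explain smooth unused teeth. Leave scattered patterns unexplained.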